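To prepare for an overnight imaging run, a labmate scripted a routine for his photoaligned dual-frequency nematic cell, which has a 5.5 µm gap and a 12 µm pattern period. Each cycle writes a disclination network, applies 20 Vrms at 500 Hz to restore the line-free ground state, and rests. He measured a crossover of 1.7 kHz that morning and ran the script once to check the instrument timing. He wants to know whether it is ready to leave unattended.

The erase command needs replacing before he goes home. Even 20 Vrms can turn the bulk vertical while leaving enough of the network for it to rebuild during the rest. Later cycles would then begin with leftover grid.

The script should instead ramp the frequency from 5 kHz to 1 kHz at fixed amplitude, taking tens of seconds. On the way through crossover, the director fluctuates strongly and the lines break apart. Parking at 1.7 kHz is less dependable, because crossover climbs as the cell warms, and the ramp must cover the night's drift. He can begin at 8 Vrms, though his fairly thick cell may need somewhat more. He should add only what is necessary, since heating grows roughly as frequency times voltage squared. The command should finish by dwelling at 500 Hz until the cell is largely vertical and without lines, then turning off.

Support for this reset is qualitative, so he should watch several cycles himself, removing the polarizers after each relaxation to look for surviving pieces of grid.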